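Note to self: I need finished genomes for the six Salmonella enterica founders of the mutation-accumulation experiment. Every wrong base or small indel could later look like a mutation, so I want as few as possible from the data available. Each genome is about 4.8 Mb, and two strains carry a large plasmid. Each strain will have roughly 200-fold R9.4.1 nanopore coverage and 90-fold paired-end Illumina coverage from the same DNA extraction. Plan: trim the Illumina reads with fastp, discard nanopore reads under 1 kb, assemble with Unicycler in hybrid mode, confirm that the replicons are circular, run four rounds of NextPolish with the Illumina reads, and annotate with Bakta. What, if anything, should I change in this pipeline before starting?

These are 4.8 Mb genomes with 200-fold nanopore and 90-fold Illumina coverage, so depth is ample. Using one extraction removes differences between cultures as a concern. Unicycler followed by polishing is the conventional choice, and it will probably give circular chromosomes.

Trimming with fastp is fine, and the 1 kb cutoff will not endanger large plasmids. R9.4.1 reads make systematic errors at homopolymers and methylated sites, but Illumina reads should correct nearly all of those in unique sequence.

If a closed, polished founder later proved to contain dozens of errors, I would look first in its repeats. Unicycler builds a short-read graph and uses long reads to bridge it, so nearly identical copies can inherit a shared consensus. NextPolish then relies on short reads that cannot be placed confidently among those copies. Four rounds cannot supply the missing information and may introduce errors, while circularity says nothing about base accuracy.

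That risk is realistic for Salmonella, with seven rRNA operons plus insertion sequences and prophages. It would be tolerable for routine typing, but I want the fewest errors possible. My nanopore reads should span most repeats and recover each copy from its own flanks, which argues for assembling them first.

I will therefore replace Unicycler with a Trycycler consensus of long-read assemblies from separate read subsets, then run Medaka with the matching model. In place of NextPolish, I will use Polypolish, which considers all alignments of each short read, followed by Pypolca in careful mode, and annotate with Bakta last. As one check, I will assemble the unmapped Illumina reads to catch small plasmids lost from the long-read data. As another, I will run each founder's reads through my mutation-calling pipeline and inspect every call against both read sets. I am confident this is the better route, and expect at most a handful of errors per genome, mainly in long homopolymers.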